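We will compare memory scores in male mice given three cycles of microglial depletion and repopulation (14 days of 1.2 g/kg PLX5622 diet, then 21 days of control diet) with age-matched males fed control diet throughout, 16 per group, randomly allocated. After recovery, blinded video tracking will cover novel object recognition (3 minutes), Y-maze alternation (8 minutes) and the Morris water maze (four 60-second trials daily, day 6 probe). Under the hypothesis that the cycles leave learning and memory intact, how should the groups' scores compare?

I start with what separates these groups at testing, apart from a history of microglial turnover. Three 35-day cycles take 15 weeks, but the controls age by the same amount, and sex and testing are shared. Any effect of one task on the next should also apply to both groups.

Could the treated mice still be drugged or depleted? That would not cancel, since PLX5622 inhibits CSF1R in peripheral macrophages as well as microglia. However, the drug clears within days of withdrawal, and microglial numbers largely recover in roughly one to three weeks. Testing follows at least 21 days of control diet, so I would be looking at repopulated animals eating the same food as their controls. Any lasting change in the replacement microglia is part of the treatment being tested.

I also wonder whether scores could shift through movement or motivation while memory stays intact. Slower swimming lengthens escape latency, and little exploration makes a three-minute recognition test noisy. But this would need a persistent motor or motivational change, which I have little reason to expect weeks after a generally well-tolerated diet. Discrimination index and percentage alternation are normalized to exploration and arm entries, and probe quadrant preference depends little on modest speed differences. The tracking will show speed and exploration anyway. Neither concern looks large enough to create a false deficit.

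If the cycles leave learning and memory intact, I expect the groups to score alike within sampling variation. Both should prefer the novel object, alternate above chance at roughly 60–70%, find the platform progressively faster, and spend more than 25% of the day 6 probe in the target quadrant. With 16 per group, the study can reliably detect differences of about one standard deviation, so similar scores would support the absence of a substantial impairment.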